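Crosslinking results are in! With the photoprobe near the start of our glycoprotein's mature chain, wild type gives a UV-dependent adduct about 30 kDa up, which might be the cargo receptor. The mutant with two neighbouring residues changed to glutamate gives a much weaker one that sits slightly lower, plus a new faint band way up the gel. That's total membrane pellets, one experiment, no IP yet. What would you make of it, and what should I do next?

My best bet is that the glutamates weaken binding to the receptor. Surf4 fits, being about 30 kDa and disfavouring acidic mature N-termini, but size alone cannot identify it. The lower position could reflect glycan loss, charge or shifted signal cleavage. Acidic residues between the cleavage site and a closely following sequon can prevent its glycosylation, though this varies, so check yours. The faint upper band might be a chaperone, but I wouldn't chase it yet.

- Repeat with minus-UV and no-probe controls, normalising each adduct to its uncrosslinked band.
- Check whether the uncrosslinked, protease-protected mutant also runs lower, and treat both with Endo H. If the gap closes, it's glycosylation. In that case, change that site's asparagine to glutamine in both constructs and compare again, since glycan loss can itself alter crosslinking.
- Denature in SDS without boiling, which aggregates membrane proteins, then dilute into Triton and IP for cargo and receptor, with control IgG.

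If the receptor IP is negative, try a tagged receptor or knockdown, and consider similarly sized translocon neighbours such as TRAM.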